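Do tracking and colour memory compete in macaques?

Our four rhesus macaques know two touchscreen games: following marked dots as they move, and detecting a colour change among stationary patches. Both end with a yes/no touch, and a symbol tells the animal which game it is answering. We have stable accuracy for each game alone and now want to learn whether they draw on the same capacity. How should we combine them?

Best answer: Most people would show the patches, run tracking during the delay, and test colour afterwards. That invites the animal to protect tracking while memory absorbs the loss. Tracking can then look independent, even with matched difficulty and the tracking answer collected first.

Give the games one timeline:

1. Show colours and target rings together for about 1.2 seconds.
2. Remove the rings, whiten the patches, and move the dots for several seconds.
3. Stop, then simultaneously ring one dot and restore the colours. The dot is a target on half the trials, and one colour changes on half.
4. Only now show a randomly chosen game symbol, and accept one answer.

Calibrate each animal to about 70% correct, and reward both games equally. Use identical displays for baselines, but signal the relevant game beforehand. Each game's cost is logit(single accuracy) − logit(dual accuracy), where logit(p) = ln[p/(1−p)].

Two costs indicate competition, possibly during encoding. The support comes from small human samples, so check the pattern in each monkey.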